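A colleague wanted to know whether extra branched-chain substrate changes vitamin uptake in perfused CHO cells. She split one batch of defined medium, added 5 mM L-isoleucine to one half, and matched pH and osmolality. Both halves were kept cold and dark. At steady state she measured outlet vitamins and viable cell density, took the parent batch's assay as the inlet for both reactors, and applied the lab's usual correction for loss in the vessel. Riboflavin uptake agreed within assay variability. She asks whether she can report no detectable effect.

The choice to review is the shared inlet value. It becomes unsafe when one medium contains millimolar branched-chain keto acid. Keto isoleucine can remove much of the riboflavin from fresh medium, so the supplemented culture receives less than the parent batch contained. The missing vitamin is then credited to the cells, and each finished medium needs its own assay.

Her additive, however, was L-isoleucine, the ordinary amino acid already present in the basal formulation. Neither half received a keto acid, so that reason for the inlets to differ is absent. The halves also share their origin and storage conditions, which makes the parent assay a reasonable inlet value for both.

Her calculation can stand. For each reactor, uptake is q = D × (Cin − Cout)/Xv, using its perfusion rate D, the shared inlet concentration Cin, its outlet concentration Cout and its viable cell density Xv, with the vessel correction she has already made. She should report both rates with their uncertainty and state that she detected no effect at this dose.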